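A fly geneticist naturally assumes that two different silencing RNAs giving the same result implicate their target gene. Yet in neurons even a targetless RNA can activate the energy sensor AMPK, possibly by occupying the silencing machinery.

Similarly, mast cells in marrow cultures bind antibodies regardless of specificity, probably through their granules. Against a tube lacking those antibodies, they appear to carry markers of other lineages. In both cases, the control omits the reagent's general effects along with its specific one.

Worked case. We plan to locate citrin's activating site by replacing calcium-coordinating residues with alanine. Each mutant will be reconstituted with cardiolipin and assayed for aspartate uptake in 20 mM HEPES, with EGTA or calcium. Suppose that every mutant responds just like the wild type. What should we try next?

Each comparison is again between presence and absence, so a nonspecific effect will recur throughout the series. Calcium, like the RNA or antibody, acts beyond its intended target: it neutralises lipid headgroups. Further mutagenesis would pursue a site that need not exist.

Chelation in low salt can stop transport in anionic liposomes, apparently by destabilising them, and calcium reverses the loss. Supply a substitute cation. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, then keep about 1.5 mM free magnesium in both conditions. Test a construct lacking the entire sensor domain, and claim regulation only if the wild type responds while this construct and the site mutants do not.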